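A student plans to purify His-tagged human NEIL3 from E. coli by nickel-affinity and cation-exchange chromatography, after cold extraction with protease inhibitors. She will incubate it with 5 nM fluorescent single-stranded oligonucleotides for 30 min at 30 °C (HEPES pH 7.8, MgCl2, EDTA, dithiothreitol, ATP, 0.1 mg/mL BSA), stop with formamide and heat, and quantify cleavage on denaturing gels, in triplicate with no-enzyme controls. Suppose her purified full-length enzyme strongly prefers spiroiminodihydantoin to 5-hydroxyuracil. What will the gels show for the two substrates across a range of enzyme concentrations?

Spiroiminodihydantoin will give a shorter fluorescent product at much lower enzyme concentrations than 5-hydroxyuracil. As enzyme increases, its full-length band will fade and the product will rise to a plateau. The 5-hydroxyuracil substrate will remain mostly intact at low concentrations, with appreciable cleavage only higher in the series, if at all. No-enzyme lanes should show essentially intact oligonucleotide.

NEIL3 works well on single-stranded DNA, removing the damaged base and then cutting the resulting abasic site through its lyase activity. That second step is relatively weak, so stopping with formamide and heat, without alkali, may leave some abasic sites uncut and understate total base removal. However, both lesions yield the same abasic intermediate and receive the same treatment, so this should not conceal a strong preference.

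A plot of percentage cleaved against enzyme concentration will therefore put the spiroiminodihydantoin curve well to the left. The difference will be clearest at low to intermediate concentrations, since the gap can narrow once the preferred substrate is exhausted.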